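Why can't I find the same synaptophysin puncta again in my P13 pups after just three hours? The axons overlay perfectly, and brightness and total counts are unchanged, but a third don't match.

Most likely the puncta have moved. At P13, some synaptophysin puncta, including large ones, travel along the axon, pause, split and merge within minutes. Each relocation looks like one loss plus one gain, while counts and brightness stay constant. Real synapse turnover contributes, but is unlikely to reach a third in three hours.

The quickest test is to image a few axons every 30 seconds for 20 to 30 minutes at low power, starting with two stacks back to back.

- If mismatches build over minutes and you see puncta travelling, it is movement. Use stacks hours or days apart for net density, and track individual puncta only within movies. Keeping only large puncta leaves the problem, and widening the matching radius captures neighbors.

- If even the back-to-back stacks disagree, with dim puncta flickering in place, it is detection error or breathing motion. Match in 3D, register frames before averaging, and use a lower threshold to confirm an existing punctum than to accept a new one.

- If mobility is greatest in the brightest axons, overexpression is probably adding extrasynaptic protein. Use less construct or a weaker promoter.

Hold body temperature near 37 °C and keep anesthesia consistent, since both can affect transport. If you have a cell fill, try rescoring your existing images using only puncta within varicosities, which may match better.

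Some puncta pause for longer than any practical session, so even one that was stationary may later go missing without being eliminated. Moving puncta could be transport packets or whole terminals, so stain afterward for Bassoon and a postsynaptic marker such as Homer1 if you need to know what fraction are synaptic. Report the fraction moving within a fixed window and the distance travelled per minute, as mobility is a useful measure of maturation in itself.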